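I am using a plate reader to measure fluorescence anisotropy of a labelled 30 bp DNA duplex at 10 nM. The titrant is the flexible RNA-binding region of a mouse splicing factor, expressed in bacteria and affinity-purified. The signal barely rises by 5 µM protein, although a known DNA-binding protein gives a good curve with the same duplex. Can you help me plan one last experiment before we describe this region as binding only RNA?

Your wells may contain a competitor you never added. Bacterial RNA can accompany this kind of protein and keep it off DNA, which would flatten the curve however well the reader works.

Divide one batch in two. Give half RNases A and T1, initially 0.5 and 20 units per 500 ng of protein, for half an hour at 37°C, and give the other half buffer. Avoid DNase, which would attack your duplex.

Next, verify that the digested protein survives centrifugation in solution, because aggregates distort anisotropy. Its RNA should be undetectable on a stained gel, with A260/280 around 0.5–0.7 once the fragments are removed. Should either check fail, repurify by anion exchange, or wash with 4–8 M urea on the column and refold.

Read both titrations on one plate, alongside probe alone, each protein without probe, and probe with matching RNase dilutions. RNase A can bind DNA and raise the signal itself.

A rise unique to the cleaned protein supports DNA binding in vitro. Support for the effect is limited to qualitative gels, so its size here must be measured.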